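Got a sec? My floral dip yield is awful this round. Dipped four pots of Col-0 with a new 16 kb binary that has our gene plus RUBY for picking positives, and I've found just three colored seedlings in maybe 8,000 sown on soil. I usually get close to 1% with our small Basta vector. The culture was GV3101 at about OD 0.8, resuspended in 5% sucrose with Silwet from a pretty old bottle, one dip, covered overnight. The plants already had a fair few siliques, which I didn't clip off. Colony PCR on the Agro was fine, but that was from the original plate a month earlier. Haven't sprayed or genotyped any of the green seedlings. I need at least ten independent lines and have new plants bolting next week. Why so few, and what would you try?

Most likely the larger binary transformed poorly, compounded by plants past their best. RUBY can also miss weak expressers, so PCR some pools of green seedlings, or spray if the vector carries Basta resistance. Positives would mean you're undercounting.

For next week:

- Restreak the Agro on selection and check the actual dipping culture for both your gene and RUBY, in case of plasmid loss or rearrangement.
- Dip 12 to 16 pots with plenty of unopened buds, clipping any siliques.
- Use fresh Silwet at 0.02 to 0.05%, and dip again six days later.
- Include one pot with your small vector. If only that reaches 1%, suspect the new construct or its culture.

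Keep your three and screen 40,000 seeds, which should give about 15 even at this rate. Harvest pots separately to help ensure independence.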